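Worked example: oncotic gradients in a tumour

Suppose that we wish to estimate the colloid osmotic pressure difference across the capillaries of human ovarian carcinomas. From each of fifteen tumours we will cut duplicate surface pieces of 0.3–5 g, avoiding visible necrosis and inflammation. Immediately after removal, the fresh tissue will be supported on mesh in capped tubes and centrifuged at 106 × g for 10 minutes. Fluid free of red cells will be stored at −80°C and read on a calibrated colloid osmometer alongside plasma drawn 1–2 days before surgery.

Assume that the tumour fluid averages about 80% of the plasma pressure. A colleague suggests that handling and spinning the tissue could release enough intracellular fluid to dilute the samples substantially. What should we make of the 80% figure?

I first want to know whether this tissue suits the method. Low-speed centrifugation was developed largely on rodent tumours and skin, and it relies on intact cells and a hydrated interstitium that drains easily. Viable ovarian carcinoma should share those properties, especially when it is fresh and necrosis is avoided.

Could the spin still squeeze out cell water? At 106 × g, a centimetre of tissue experiences roughly 80 mmHg, whereas cells hold their water with solutes worth over 5,000 mmHg. I would expect interstitial fluid to drain far more readily. Cutting ruptures some cells, but they are a small fraction of pieces this large, and their cytosol contains protein, so it is a poor diluent. To bring a plasma-like fluid down to 80%, roughly 15–20% of the sample would have to be protein-free liquid. I find that unlikely, and comparing sample potassium with plasma would expose gross leakage.

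I also wonder about the earlier plasma sample, since surgical fluids can lower plasma oncotic pressure. A 10% fall could roughly halve the gradient at excision. However, interstitial protein adjusts over hours, so preoperative plasma is a reasonable partner for estimating the usual state.

I would therefore accept 80% as a credible estimate for viable, superficial tumour. With plasma near 25 mmHg, it implies about 20 mmHg in the interstitium and a difference of roughly 5 mmHg. That small gradient fits leaky capillaries and poor lymphatic drainage, and substantial intracellular dilution is unlikely to explain it.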